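The antibody SMI-32 is meant to pick out pyramidal neurons, the main output cells of the cortex. In macaques it also stains some large cells that are probably interneurons, a different class. A receptor restricted to interneurons can thus seem to occur in a few pyramidal cells.

Placental researchers use beads against the protein HLA-G to collect cells that invade the uterus. Fragments of the placenta's outer layer come too, perhaps through weak binding or trapping, and add their hormone transcripts to the sample. Both methods select more kinds of object than their reputations suggest.

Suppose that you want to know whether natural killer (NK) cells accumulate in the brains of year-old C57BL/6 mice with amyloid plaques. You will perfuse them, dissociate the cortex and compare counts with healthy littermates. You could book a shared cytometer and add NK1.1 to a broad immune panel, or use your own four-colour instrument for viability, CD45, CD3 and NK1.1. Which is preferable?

The short panel trusts NK1.1 as those researchers trust their antibodies. Here the possible extra catch is microglia and macrophages, which carry CD45 and lack CD3, just as NK cells do. If plaques prompted them to display NK1.1, a change in local cells would look like an invasion.

That is only a suspicion for amyloid, but it has a basis. In the spinal cord of symptomatic SOD1-G93A mice, a model of motor neuron disease, microglia and CD45-high myeloid cells can be NK1.1-positive. Microglia turn up the corresponding gene, suggesting real expression. More CD45+CD3−NK1.1+ cells therefore needn't mean more lymphocytes of any kind.

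Reports are mixed even in that model, so choose the broad panel and check. Separate CX3CR1+ microglia and macrophages first, then exclude remaining F4/80+ cells. Count CD3−NK1.1+ cells as NK cells only if they also carry NKp46 and CD49b, and measure NK1.1 in each excluded group against its own background.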